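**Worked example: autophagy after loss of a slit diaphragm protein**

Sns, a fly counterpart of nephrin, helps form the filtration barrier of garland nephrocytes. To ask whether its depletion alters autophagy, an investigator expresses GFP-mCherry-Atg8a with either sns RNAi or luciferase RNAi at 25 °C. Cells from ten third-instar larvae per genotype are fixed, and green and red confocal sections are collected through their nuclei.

The appropriate measure is mean GFP across the whole cell, which is read inversely: less fluorescence indicates more autophagy. The likely explanation is very fast destruction of the reporter in nephrocytes. Prominent autophagosomes are consequently lacking, and a cell rich in autolysosomes may look faint. Red-only area is a poor substitute, since freed mCherry may persist and clump.

The investigator proceeds as follows:

1. Delineate each cell without thresholding its contents, and subtract background from its mean GFP.
2. Average the three brightest representative cells of each larva.
3. Divide this figure by the mean for the luciferase RNAi larvae.
4. Compare the two sets of ten values.

A ratio below one would suggest that Sns depletion stimulates autophagy, whereas a ratio above one would suggest suppression.

The approach has limited evidence and a mixed record between laboratories. Anyone adopting it should confirm in parallel crosses that signal drops with Tor knockdown and climbs with Atg5 knockdown. Because cell size and protein production influence brightness too, an important finding warrants electron microscopy.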